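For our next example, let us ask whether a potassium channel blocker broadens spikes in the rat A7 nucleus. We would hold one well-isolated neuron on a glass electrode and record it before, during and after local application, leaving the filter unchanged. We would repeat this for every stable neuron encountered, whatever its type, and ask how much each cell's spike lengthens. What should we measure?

Measure plain duration. Width misleads in rat A7 when you use it to pick out putative noradrenergic neurons, because their widths overlap those of ordinary cells. For that job you divide trough time by first-phase duration. Here, though, nobody is being sorted, since each neuron is compared with itself. A ratio could even hide the effect if both intervals stretched together. So average the spikes in each period, time them from onset to trough, subtract each cell's baseline value, and report the change in milliseconds.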